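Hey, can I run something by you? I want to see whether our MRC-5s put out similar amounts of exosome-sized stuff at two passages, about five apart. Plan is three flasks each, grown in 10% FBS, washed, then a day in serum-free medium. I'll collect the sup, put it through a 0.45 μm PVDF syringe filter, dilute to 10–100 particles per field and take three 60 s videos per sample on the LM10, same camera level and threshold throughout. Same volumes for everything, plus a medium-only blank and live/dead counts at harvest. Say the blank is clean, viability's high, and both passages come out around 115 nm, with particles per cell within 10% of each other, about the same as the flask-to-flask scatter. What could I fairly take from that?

The LM10 sizes particles by their Brownian motion and counts anything that scatters enough light, so it measures exosome-sized particles without identifying them. Your filter's pores are about four times wider than a 115 nm vesicle, which should pass intact under gentle pressure. Some may stick to the PVDF, but with equal volumes and similar particles, both passages should lose about the same fraction, leaving the comparison intact.

So, with a clean blank and high viability, you could fairly say that the two passages put out similar numbers of similarly sized particles per cell over a serum-free day, with no difference detectable above the roughly 10% scatter between flasks.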